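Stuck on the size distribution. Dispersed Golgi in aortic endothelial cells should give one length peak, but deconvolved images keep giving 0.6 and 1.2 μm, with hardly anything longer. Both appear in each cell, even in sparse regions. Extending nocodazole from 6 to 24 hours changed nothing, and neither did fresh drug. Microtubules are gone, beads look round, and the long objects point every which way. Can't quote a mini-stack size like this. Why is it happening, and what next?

My best bet is that you have single mini-stacks at 0.6 µm and stable pairs at 1.2 µm. In endothelial cells, many stacks can stay paired after the microtubules are gone, so more nocodazole is unlikely to give you a single peak. Chance overlap should fade in sparse regions, and incomplete dispersal should leave longer chains and respond to longer treatment. The round beads and random orientations argue against optical distortion or drift. Pairing may not occur in every culture, though, and a doubled length alone doesn't prove it, so check it in yours.

The main alternative is that processing splits some 1.2 µm stacks in two. This is especially plausible with a rim marker such as giantin, which looks like a ring face-on and two dots from the side. Deconvolution can deepen the gap until segmentation counts the halves separately.

You can distinguish these with your existing images. Pick about 50 isolated objects from each peak and examine their raw z-stacks, measuring background-subtracted integrated intensity, width and the profile along the long axis. Pairs should have about twice the signal, the same width as singles, and often two lobes with a waist or bend. Split stacks will show up as short objects with a close partner, sharing one continuous structure in the raw data. Also rerun with fewer iterations and a range of thresholds. If the peaks merge or their proportions swing widely, relax the splitting and remeasure.

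Next, co-stain GM130 with a trans marker such as TGN46 and image by STED or SIM. Two adjacent cis/trans units support a pair, while one continuous unit indicates a larger single stack. If that remains ambiguous, electron tomography or serial sections can show whether the cisternae connect.

If pairs hold up, fit two components per cell and quote about 0.6 µm as the apparent single mini-stack length, with its spread and the paired fraction reported separately. Count objects above about 0.9 µm as two stacks, and inspect short, doubly bright ones, which may be pairs seen end-on. For content per mini-stack, divide total signal by total stacks, since averaging per object would overestimate it. Until pairing is confirmed, report both modes as Golgi object lengths, since their average would describe neither population.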